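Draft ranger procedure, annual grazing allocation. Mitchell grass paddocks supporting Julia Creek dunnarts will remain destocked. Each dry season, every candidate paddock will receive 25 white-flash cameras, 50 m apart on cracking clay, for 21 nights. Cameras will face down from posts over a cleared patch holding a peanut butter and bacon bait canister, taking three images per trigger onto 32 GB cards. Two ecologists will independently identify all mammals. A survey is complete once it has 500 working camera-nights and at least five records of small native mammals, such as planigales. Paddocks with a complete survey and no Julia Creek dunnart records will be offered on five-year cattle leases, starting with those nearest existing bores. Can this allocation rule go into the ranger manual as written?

The rule turns a failure to photograph a dunnart into five years of grazing, so we need to ask how an occupied paddock could pass. Misidentification seems a modest concern, since we have white-flash images, a close overhead view and two independent ecologists. Full cards or dead batteries could cost us nights, but requiring 500 working camera-nights out of a possible 525 already guards against that.

The five native mammal records look as though they cover the rest. They do show that the cameras can register small, warm animals. But we could collect all five from one planigale, and they tell us nothing direct about whether Julia Creek dunnarts visit these stations. Our species shelters in soil cracks during the dry season, can be sparse, and eats mainly invertebrates, so we cannot assume it will cross a cleared patch for this bait. If we set the cameras in a square, they also span only 200 m on each side, or four hectares, of what may be a very large paddock.

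We could therefore have complete surveys and flawless identifications while leasing occupied habitat, because nobody has measured how often this design finds the dunnart when it is there. The cameras may work well, but the draft gives us no way to know. Would annual surveys rescue us? They would not undo a lease already signed, and grazing could meanwhile reduce cover and damage shelter. Starting near bores does not help either, since proximity to water does not establish absence.

The cheapest informative comparison is to run the identical array, in the same dry season, in several paddocks where live trapping confirms that dunnarts are currently present, including some with few captures. We would position the arrays by the ordinary procedure, since centering them on capture sites would flatter the method. A complete survey with no dunnarts there would expose the problem directly, while consistent detections would begin to justify the rule.

So we can say with high confidence that it should not go in as written. We should amend it so that a blank survey means “not detected” and the paddock stays destocked until that comparison shows a miss rate low enough to accept for a five-year lease.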